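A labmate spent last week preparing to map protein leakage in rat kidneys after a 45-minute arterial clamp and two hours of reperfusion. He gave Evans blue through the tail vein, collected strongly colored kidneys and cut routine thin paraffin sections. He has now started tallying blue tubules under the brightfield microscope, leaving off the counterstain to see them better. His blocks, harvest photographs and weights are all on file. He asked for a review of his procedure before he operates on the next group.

Tallying blue tubules is the natural approach, but it can report almost no leak in a kidney full of escaped albumin. Leaked dye can be invisible in thin paraffin sections, with or without counterstain, while intravascular blood stays blue. The essential change is to make albumin immunohistochemistry the main readout, which he can do on his existing blocks.

1. For new animals, inject dye about five minutes before unclamping, and give it to nonischemic controls as well.
2. Weigh, halve and photograph each kidney. Blue parenchyma indicates leak, whereas controls should have pale cortex with blue vessels. Calculate 100 × kidney weight / body weight, which should rise with injury.
3. Perform antigen retrieval and quench endogenous peroxidase. Apply rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Follow with peroxidase-conjugated secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one minute. Tune retrieval and dilution until controls stain lightly, in vessels and small tubular droplets only.
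4. Run no-primary and DAB-only slides from injured kidneys, because trapped red cells and heme casts can turn brown without antibody.
5. Count tubules with brown lumens or diffuse brown cytoplasm, omitting vessel contents and reabsorption droplets. Report the percentage positive by zone, including the corticomedullary boundary.
6. Read an adjacent unstained section for reflow. Blue red cells arrived during reperfusion, and unstained ones were already there. Swollen vessels packed with blue cells suggest trapping. Colorless glomeruli and capillaries suggest failed reflow and reveal nothing about the barrier.

The evidence that leaked dye goes unseen is narrow and qualitative, so he should compare the paired slides and confirm that albumin staining agrees with gross color and weight gain. His map will not reveal when the albumin arrived or whether it crossed glomerular or peritubular capillaries.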